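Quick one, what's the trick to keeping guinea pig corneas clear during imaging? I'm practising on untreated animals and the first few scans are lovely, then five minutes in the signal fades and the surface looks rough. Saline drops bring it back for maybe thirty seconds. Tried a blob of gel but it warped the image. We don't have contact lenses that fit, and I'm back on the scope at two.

That's the tear film drying, and the trick is to replace the blink before the surface roughens. Saline runs off and thick gel acts as an uneven lens, so use something in between.

1. Get preservative-free artificial tears, ideally 0.1 to 0.3% hyaluronate or 0.5% carmellose, from any pharmacy. Failing that, try one part gel to about three parts sterile saline, mixed without bubbles.
2. Put a drop in both eyes as soon as blinking slows, and keep the waiting eye closed.
3. Just before scanning, add a drop, blink the lids gently two or three times, and wick the excess from the corner without touching the cornea. Fluid pooled at the lower lid also warps the image.
4. Let the film settle for about ten seconds, then scan. Blink between scans and add a drop every minute or two, even if things look good.
5. Close the lids whenever you save or adjust settings, and direct fans or nose cone leaks away from the eye.

If it still roughens, apply gel and close the eye for five minutes, then rinse and return to drops. Should a rough patch persist, stop and check with fluorescein.

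Before two, set up your scan presets and filenames so the eye spends less time open. Save the undiluted gel for recovery.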